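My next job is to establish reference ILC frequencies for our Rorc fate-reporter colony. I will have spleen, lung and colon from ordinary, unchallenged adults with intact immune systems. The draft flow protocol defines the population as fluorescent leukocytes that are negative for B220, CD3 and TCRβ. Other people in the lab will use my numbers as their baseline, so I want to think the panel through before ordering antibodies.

I should stain CD5 separately and reject everything positive for it. Labelled T cells survive the draft exclusions and can occupy roughly 40–80% of that gate, depending on the organ. Perhaps activation strips some receptor from their surface, or perhaps faint staining or a misplaced gate admits them; I have no reason to prefer one account. With a fluorescence-minus-one control and each sample's T cells marking the threshold, I will measure the CD5-positive fraction, f. The reference value I circulate will be the apparent frequency times (1 − f).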